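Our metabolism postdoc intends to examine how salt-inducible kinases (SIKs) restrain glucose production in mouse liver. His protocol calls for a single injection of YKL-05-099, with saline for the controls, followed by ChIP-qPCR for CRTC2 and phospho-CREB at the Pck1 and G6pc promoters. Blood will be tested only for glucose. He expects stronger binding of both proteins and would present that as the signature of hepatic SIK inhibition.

This design cannot separate SIK inhibition from hormonal changes that the drug provokes. YKL-05-099 increases circulating parathyroid hormone (PTH) in mice, which is probably why phospho-CREB rises severalfold at kidney Cyp27b1 enhancers. SK-124, a structurally unrelated inhibitor, draws CRTC2 to those enhancers with no increase in either. The kidney pattern does not tell him what liver will do, but it warrants a check.

He should make SK-124 the first-choice compound, retain YKL-05-099, and add animals given PTH to see whether his promoters respond to it at all. Each drug needs its actual vehicle in place of saline, and liver needs its own harvest time course.

Most importantly, he should assay PTH at 30, 60 and 180 minutes and at necropsy, in vehicle animals too, since laboratories' results disagree. A flat curve would make PTH an unlikely confounder. A vehicle response calls for revised formulation or handling, and a drug-specific one calls for blockade or a different inhibitor.

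I recommend approval with these changes, with the signature limited to binding that also appears at baseline PTH.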